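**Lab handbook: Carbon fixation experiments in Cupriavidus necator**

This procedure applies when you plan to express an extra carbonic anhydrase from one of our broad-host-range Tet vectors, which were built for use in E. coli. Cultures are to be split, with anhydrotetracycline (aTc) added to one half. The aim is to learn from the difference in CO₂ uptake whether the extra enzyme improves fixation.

1. **Put GFP into the exact cassette and backbone you will use.** Regulation in E. coli is no guarantee. In one Pseudomonas putida strain, a cassette that passes in E. coli is essentially constitutive, even at low copy. Other Tet designs switch in that species, and results depend on the lab, so Cupriavidus needs its own test.

2. **Grow three independent transformants each of your strain and E. coli, with and without 0.5 µM aTc.** Start with 2 h, allowing longer for slow growth. E. coli confirms that the plasmid and inducer work.

3. **Include empty-vector cells of both hosts.** Their fluorescence per OD gives each host's background.

4. **Subtract that background and divide induced by uninduced.** Bright untreated cells mean an unreliable off state, and a ratio near 1 then means always on. Both halves of your culture would contain the extra enzyme, hiding any benefit.

5. **Choose the comparison.** Use split cultures if untreated cells are near background and treated cells are bright. If both are bright, compare CO₂ uptake against an empty-vector strain instead.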